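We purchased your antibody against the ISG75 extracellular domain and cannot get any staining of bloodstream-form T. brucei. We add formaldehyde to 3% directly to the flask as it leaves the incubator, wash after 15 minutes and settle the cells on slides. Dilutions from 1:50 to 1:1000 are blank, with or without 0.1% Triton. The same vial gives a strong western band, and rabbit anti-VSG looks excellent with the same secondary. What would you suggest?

Try chilling the cells and fixing on ice first. Fixing at 37°C can abolish staining of proteins beneath the VSG, probably by crosslinking the coat into a barrier that Triton doesn't open. Your controls show that the antibody and secondary are active, but VSG stains at either temperature. Since Triton might still be expected to reveal endosomal ISG75, the antibody could instead recognise epitopes that are exposed on a western but folded away in cells.

You can compare three conditions on one culture. For the first two, dilute the cells in five volumes of ice-cold PBS with 10 mM glucose, spin at 4°C and wash in the same buffer.

1. To test for masking by fixation, resuspend cold and add an equal volume of ice-cold 6% formaldehyde. Leave for 10 minutes on ice, wash, and stain with and without 0.1% Triton. Washing first also avoids crosslinking serum proteins from the medium.
2. To expose hidden epitopes, air-dry cells onto slides, fix in methanol at −20°C for 10 minutes and rehydrate in PBS.
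3. To retrieve epitopes after your usual fixation, treat cells on polylysine slides with 1% SDS for 5 minutes and wash thoroughly.

Use the antibody at 1:100 overnight at 4°C, with a secondary-only control for each. Set exposures independently of VSG, which is roughly 200 times more abundant. Look for faint surface staining and, in permeabilised cells, puncta between the nucleus and kinetoplast.

If the cold fixation works, keep it, as it preserves structure best. If only methanol or SDS works, the antibody probably needs denatured protein and won't suit surface-only labelling. Should all three fail, send us the images and lot number, and consider tagged ISG75 or an antibody raised against the folded ectodomain.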